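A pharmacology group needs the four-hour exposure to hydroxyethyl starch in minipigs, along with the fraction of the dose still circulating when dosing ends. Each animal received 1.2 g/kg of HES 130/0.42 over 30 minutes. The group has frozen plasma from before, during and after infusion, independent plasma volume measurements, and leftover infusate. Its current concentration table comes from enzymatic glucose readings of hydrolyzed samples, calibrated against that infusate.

Both quantities are proportional to concentration, so begin with how the readings arise.

1. Hydrolysis releases a total concentration T of glucose units. If a fraction DS carries hydroxyethyl groups, the enzyme detects only U = T(1 − DS).

2. Calibration against infusate, with substitution DS₀, effectively divides U by 1 − DS₀. Hence C(enzymatic) = C(total) × (1 − DS)/(1 − DS₀).

3. In the circulation, DS rises. For an illustrative change from 0.42 to 0.53, C(total)/C(enzymatic) = 0.58/0.47 = 1.23.

4. Timing matters most. Cleavage and elimination act throughout dosing, so most of the rise precedes the end-of-infusion draw. Expect a ratio around 1.15–1.30 from then through four hours. The existing table thus understates both exposure and initial retention, making starch that is still present appear to have left.

5. Measuring T removes the dependence on the unsubstituted fraction. Treat plasma and infusate standards alike with hot alkali, ethanol precipitation, acid hydrolysis and neutralization. Split each hydrolysate between the enzymatic assay and o-toluidine, which responds to substituted units too. Take every concentration C from o-toluidine.

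6. Step 2 predicts agreement when DS = DS₀. Verify this in ice-cold predose plasma, spiked with infusate and processed without delay, and check that the infusate's U/T is near 0.58. The end-of-infusion draw fails that condition and cannot anchor one assay to the other.

7. Rearranging step 1 gives DS = 1 − U/T. Examine the initial shift separately from later drift. Because DS comes from these same assays, it cannot independently confirm their discrepancy.

8. Calculate the circulating fraction as C at the end of infusion × plasma volume at that time ÷ dose. For exposure, sum (C₁ + C₂)(t₂ − t₁)/2 over successive draws in the required window.

The expected ratio has limited support, from one product in pigs, so remeasure the plasma instead of multiplying the old table.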